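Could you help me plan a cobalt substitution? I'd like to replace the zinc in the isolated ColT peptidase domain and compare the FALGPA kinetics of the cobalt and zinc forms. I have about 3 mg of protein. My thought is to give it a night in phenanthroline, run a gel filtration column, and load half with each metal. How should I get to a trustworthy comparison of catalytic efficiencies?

First establish that you can get the zinc enzyme back. After overnight phenanthroline, this domain isn't rescued by zinc, calcium or both, so a poor cobalt rate would tell you little. Plan on EDTA, and reload with zinc and calcium together, as either alone achieves little.

1. Since labs get different results, spend a small aliquot comparing 10 mM EDTA, 10 mM phenanthroline and no chelator overnight at 4 °C, all in the same solvent.
2. Exchange into 250 mM Tricine, 400 mM NaCl, pH 8.2. Incubate at 0.1 mg/ml for 30 minutes at 4 °C with nothing, 10 µM ZnCl₂, 10 mM CaCl₂ or both.
3. Read rates at 25 °C with matching metals, using unstripped protein plus both as your reference.
4. Strip the main batch with a chelator that allowed recovery. Expect substantial surviving activity, and measure residual zinc so that you don't credit its contribution to cobalt.
5. Prepare zinc-plus-calcium, cobalt-plus-calcium and calcium-only samples, and verify cobalt incorporation.

Once the zinc control recovers and the metal contents are known, measure kcat/Km for both forms in parallel.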